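To study how macrophages signal to fibroblasts, researchers collect their culture medium, usually after washing away the agents that activated them. But the key inflammatory cytokines come in a first-day burst and leave with the wash. Later medium makes different macrophage types look equivalent.

Something comparable happens when stem cells are electrically loaded with DNA. The vesicles they release carry abundant RNA at first and much less later, possibly because the cells recover. Both harvests can arrive after the interesting part has finished.

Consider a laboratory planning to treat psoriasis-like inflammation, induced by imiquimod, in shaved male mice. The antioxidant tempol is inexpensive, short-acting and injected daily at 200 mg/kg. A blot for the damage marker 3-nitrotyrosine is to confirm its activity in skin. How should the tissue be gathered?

Again a trigger sets off a change that living cells need not maintain, so delay can shrink the measured effect. The injection is that trigger, and lowered nitration the passing response, probably undone as proteins are replaced in still-inflamed skin. A late blot would deny tempol an effect that it really has.

Although daily treatment eases the disease, the marker is back at untreated levels 24 hours after a dose. The reduction is visible at 30 minutes, so collect then. Inject drug and vehicle animals on a staggered timetable, keep the time since their last cream equal, and excise and snap-freeze each sample half an hour after injection.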